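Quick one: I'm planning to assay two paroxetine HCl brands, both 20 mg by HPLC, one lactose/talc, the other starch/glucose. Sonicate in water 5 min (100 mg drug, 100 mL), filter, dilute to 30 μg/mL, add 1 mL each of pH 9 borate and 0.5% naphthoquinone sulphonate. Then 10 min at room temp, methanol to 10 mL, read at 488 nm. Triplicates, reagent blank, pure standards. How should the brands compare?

The first place you could lose paroxetine is in the tablet residue. You need 1 mg/mL, and the hydrochloride dissolves in water at roughly 5 mg/mL, so there is room to spare. Talc or starch could hold a little, but a 2% loss would mean retaining 2 mg from your 100 mg. That is unlikely with these weak adsorbents and well-dispersed, powdered tablets. Filtering at this concentration also makes losses on the filter negligible. The talc and nearly all the unheated starch stay behind, and any fines are diluted over 300-fold before reading, assuming a 1 mL aliquot, so scattering should be trivial.

Lactose and glucose do travel with the drug, so could they divert it or make colour themselves? NQS gives its colour when paroxetine's secondary amine displaces the sulphonate, and neither sugar has an amine. Reducing sugars can react with amines or reduce quinones, but appreciable reaction generally needs heat, stronger alkali or much longer than ten minutes at pH 9. Your aliquot contains roughly 0.08 μmol of drug and at most a few micromoles of sugar, against about 19 μmol of NQS, so even some reagent loss would leave a large excess. Any drug lost to sugars during storage would already have been missing from the HPLC result.

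After methanol addition, the coloured product is at the equivalent of 3 μg/mL of drug, and the sugars are too dilute to precipitate. Your blank accounts for the reagent's own colour, and the standards undergo the same reaction and dilution.

I expect the brands to agree, both giving about 20 mg per tablet, within ordinary assay scatter of roughly 2%. The excipient difference should produce no meaningful bias, so go ahead with pure standards, expressing the results on the same free-base basis as the HPLC values.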